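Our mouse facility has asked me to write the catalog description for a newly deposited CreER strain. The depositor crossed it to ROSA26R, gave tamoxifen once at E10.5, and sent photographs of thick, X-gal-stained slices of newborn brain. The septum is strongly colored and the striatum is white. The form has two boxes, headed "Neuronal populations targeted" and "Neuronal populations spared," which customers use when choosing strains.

These pictures required two events: recombination in a progenitor, then continued lacZ expression in its offspring. White tissue could reflect failure of either, so I can list the septum as targeted but cannot yet call the striatum spared.

Suitable drivers label most adult forebrain neurons with ROSA26R, so I will investigate the driver first. Is Cre active before striatal neurons are born? Does a neomycin cassette need removing? Do pulses at E8.5 or E9.5 fill the gap?

Since customers will rely on absence, I also want separate crosses to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, examined at E18.5 with identical dosing and slice levels. Tau cannot show progenitors, but striatal neurons appearing only in that cross would suggest that ROSA26R overlooked them.

There are qualitative signs of such unexplained misses in Fgf8-CreER and Fgf17-CreER lineages, even before birth. Experience varies among labs, so this strain needs its own check.

For now, the second box will read: "Not established. No striatal contribution detected in newborns with ROSA26R after E10.5 tamoxifen. Users should verify with a neuronal reporter."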